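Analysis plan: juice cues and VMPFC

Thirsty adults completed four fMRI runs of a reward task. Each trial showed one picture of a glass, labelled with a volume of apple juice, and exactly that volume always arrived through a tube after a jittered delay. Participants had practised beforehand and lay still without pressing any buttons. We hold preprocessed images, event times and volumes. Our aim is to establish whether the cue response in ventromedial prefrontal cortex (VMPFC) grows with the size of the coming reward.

Fit a general linear model in which juice volume parametrically modulates the cue event. That coefficient is the test of our hypothesis. Model delivery as a separate event with its own volume modulator, so that drinking is not mistaken for anticipation, and include motion parameters because swallowing moves the head. Average each participant's cue coefficient within an independently defined VMPFC mask, then test the group mean against zero.

We considered whether confidence needs a place in this model. It does when people choose between options whose worth they are still learning. As the chosen option's value rises, they become surer of having chosen well, and VMPFC activity correlates with that feeling too. Such designs need a rating on every trial, entered alongside value.

Our participants made no choices, and every cue stated a guaranteed amount. There was no decision to be confident about, and a small serving was just as certain as a large one. We will therefore use the conventional model and report a reliably positive slope as sensitivity to anticipated reward size.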